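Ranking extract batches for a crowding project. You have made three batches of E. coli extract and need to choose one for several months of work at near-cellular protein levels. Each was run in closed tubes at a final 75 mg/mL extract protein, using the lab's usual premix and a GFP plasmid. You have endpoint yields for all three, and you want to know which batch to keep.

Do not rank them yet. The optimal nucleoside triphosphate (NTP) level rises with extract concentration, so the usual premix can cost these reactions most of their yield and obscure which batch is best. Extra magnesium alone is unlikely to help. Rerun each batch at 1×, 2× and 3× NTP, where 1× is 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. Include these higher levels even though they inhibit dilute reactions. Retune magnesium around each optimum, then compare the batches at their best settings.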